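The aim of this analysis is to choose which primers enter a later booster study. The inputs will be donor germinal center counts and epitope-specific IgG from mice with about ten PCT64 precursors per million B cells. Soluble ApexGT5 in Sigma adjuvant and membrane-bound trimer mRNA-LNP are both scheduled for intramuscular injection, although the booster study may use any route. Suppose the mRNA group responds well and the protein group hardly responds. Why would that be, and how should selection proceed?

That pattern is expected. In this model, the soluble trimer primes very poorly from muscle, while an identical dose delivered intraperitoneally yields sustained splenic germinal centers and specific IgG. The reason has not been determined. The apex may lose its structure in muscle, or too few precursors may encounter sufficient antigen in the draining nodes, but neither idea has been tested.

Selecting on intramuscular data alone would therefore discard a usable primer. We will add a group given 10 μg of trimer in Sigma adjuvant intraperitoneally, with a corresponding adjuvant-only control. Splenic donor germinal center cells and epitope-specific serum IgG near day 13 will determine the protein's eligibility.

The intramuscular protein group will serve as a route control, and any gap between the protein groups will be reported as a route effect with no mechanism assigned. Contrasts between intraperitoneal protein and intramuscular mRNA will be described as comparisons of whole regimens. If the protein primes intraperitoneally, it will enter the booster study by that route.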